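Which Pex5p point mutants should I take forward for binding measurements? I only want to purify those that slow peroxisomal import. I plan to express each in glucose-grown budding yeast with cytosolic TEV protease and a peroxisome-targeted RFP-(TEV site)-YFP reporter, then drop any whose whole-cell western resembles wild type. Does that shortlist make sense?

You could discard slow mutants that way. Fast and slow tags can look equally cleaved while imaging separates them, though that's known only from one reporter's unquantified blot.

Titrate the protease and measure peroxisomal over cytosolic RFP brightness by confocal microscopy. Cutting before import strands RFP outside, so slower import lowers the ratio. Confirm without protease, using moderately expressed, tagged VioE plus cytosolic VioA and VioB, where poorer import leaves more pigment. Trust blots for ranking only if they resolve known fast and slow tags. Purify the mutants that imaging and pigment both flag.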